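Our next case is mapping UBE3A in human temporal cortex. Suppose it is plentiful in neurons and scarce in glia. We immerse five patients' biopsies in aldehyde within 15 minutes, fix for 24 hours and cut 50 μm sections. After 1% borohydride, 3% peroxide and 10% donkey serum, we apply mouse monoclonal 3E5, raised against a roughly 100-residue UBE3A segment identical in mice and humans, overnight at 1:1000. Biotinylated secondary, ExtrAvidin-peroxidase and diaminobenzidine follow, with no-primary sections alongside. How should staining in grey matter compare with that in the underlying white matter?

I start from what each compartment contains. Grey matter holds neuronal nuclei, cell bodies, dendrites and terminals, whereas white matter is mostly myelinated axons and glia. The supposed distribution favours grey matter, provided the brown deposit follows UBE3A.

My main question is whether 3E5 could bind something else in fixed human brain. No-primary sections cannot show that, and the error would not necessarily cancel between regions, because white matter has much more myelin and a different glial population. The conserved immunogen makes recognition of human UBE3A very likely, although it does not exclude other targets. Still, to erase or reverse the contrast, a cross-reacting molecule would need to be abundant in white matter and bind well enough to rival plentiful neuronal UBE3A. With a dilute monoclonal and promptly fixed, blocked tissue, nothing here points to that. Strong staining of fibrous astrocytes or myelin would make me check with an antibody to another epitope, but I would not predict it.

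What else differs between the regions? Grey matter has more vessels, and unperfused biopsies retain red cells whose peroxidase activity could darken it. The peroxide step should largely remove that, and any remainder, like endogenous biotin or secondary binding to human immunoglobulin, would appear in the no-primary sections. Myelin can also hinder antibody penetration, making white matter somewhat paler than its antigen content warrants. That could exaggerate the contrast without changing its direction, so I would avoid treating diaminobenzidine density as a concentration ratio.

I expect grey matter to stain clearly more strongly than the underlying white matter, with labelled neurons, often with prominent nuclei, against lighter neuropil. White matter should be pale, with weakly labelled glia and occasional darker interstitial neurons, and the no-primary sections should be nearly blank in both.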